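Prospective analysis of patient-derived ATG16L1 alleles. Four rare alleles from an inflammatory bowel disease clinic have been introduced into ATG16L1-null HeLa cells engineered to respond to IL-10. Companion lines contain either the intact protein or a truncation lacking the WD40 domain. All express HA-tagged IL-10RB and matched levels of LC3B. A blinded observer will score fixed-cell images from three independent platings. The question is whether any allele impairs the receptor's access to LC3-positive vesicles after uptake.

The primary comparison will use cells exposed to bafilomycin A1 before and during stimulation. What the observer can count is approximately the rate of delivery times the duration of contact. Contact appears to be short for IL-10RB, so an IL-10-only design could make a damaging allele look just like the intact protein.

We expect the inhibitor to raise overlap substantially with intact ATG16L1 and less with the truncation. This expectation is compatible with its known block of V-ATPase-driven LC3 lipidation. Two processes can both require WD40 and respond differently to the same drug.

Each plating will proceed in this order:

1. All six lines receive 75 nM bafilomycin in complete medium, provisionally for two hours.
2. Surface HA is labelled on ice in drug-containing medium.
3. Prewarmed medium supplies 50 ng/ml IL-10 and fresh drug, provisionally for 30 minutes. A parallel well receives drug without IL-10.
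4. Coverslips go into 100% methanol at −20°C for five minutes and are stained for LC3.
5. The observer counts receptor vesicles in each cell and calculates the proportion positive for LC3. Vesicle totals are tabulated separately, as the truncation is expected to have fewer regardless of treatment.
6. Scoring is repeated after offsetting the LC3 image, to gauge random overlap with the extra autophagosomes.
7. Mean proportions are converted to retained activity, defined as (allele − truncation)/(intact − truncation).

Before any allele is examined, the two reference lines will be used to lock in the minimum exposure giving a clear difference. Without that difference, the assay will be declared uninformative.

Existing evidence is sparse and supports only the direction of the effect. A score near one will therefore not establish that an allele is harmless, and no score will be taken as proof of lipidation on the receptor-bearing membrane.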